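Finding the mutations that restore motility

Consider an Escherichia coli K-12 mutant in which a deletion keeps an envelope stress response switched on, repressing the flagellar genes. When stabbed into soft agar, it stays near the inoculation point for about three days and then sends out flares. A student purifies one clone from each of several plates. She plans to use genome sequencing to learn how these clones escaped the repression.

The experiment also needs independent wild-type colonies, incubated and picked identically. Days in soft agar can select faster spreaders even from motile cells, so a gene mutated in every escaper may have little to do with the deletion.

Sequence edge isolates and unselected parents from both backgrounds, and subtract the parental variants. Genes hit in both backgrounds are probable assay adaptations. Group the mutant-specific changes by pathway, looking here for damage to different activators of the stress response. How often assay adaptation misleads is poorly established, so confirm candidates by rebuilding them in the unselected mutant.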